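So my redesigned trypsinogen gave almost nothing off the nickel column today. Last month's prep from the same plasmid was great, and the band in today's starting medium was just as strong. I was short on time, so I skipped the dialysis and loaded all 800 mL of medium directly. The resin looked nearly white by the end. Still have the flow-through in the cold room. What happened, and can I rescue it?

Most likely the medium stripped the nickel, which explains the white resin. Many media contain chelators and competing components that your dialysis normally removes. Your trypsinogen is probably in the flow-through, so run it on a gel beside the starting medium to confirm.

Dialyse the flow-through cold against your usual binding buffer, with two or three changes, concentrating first if convenient. Check that the pH is 7.5 to 8, clarify, and load onto fresh or recharged resin. Do it soon, with 1 mM benzamidine if your variant can autoactivate.

To recharge, strip with 50 mM EDTA, rinse thoroughly, apply 100 mM nickel sulfate, then wash and equilibrate. For rushed days, a stripping-resistant resin such as Ni Sepharose excel takes medium directly.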